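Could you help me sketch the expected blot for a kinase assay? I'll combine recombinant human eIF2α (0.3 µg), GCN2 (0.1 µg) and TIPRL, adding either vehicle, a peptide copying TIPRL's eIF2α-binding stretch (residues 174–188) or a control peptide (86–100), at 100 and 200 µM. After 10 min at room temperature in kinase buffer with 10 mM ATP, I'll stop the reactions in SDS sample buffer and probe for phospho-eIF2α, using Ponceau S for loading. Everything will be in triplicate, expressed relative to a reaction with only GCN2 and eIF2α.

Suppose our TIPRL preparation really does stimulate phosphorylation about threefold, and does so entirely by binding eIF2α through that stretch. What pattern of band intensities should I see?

Your peptide will be in roughly several-hundredfold excess over eIF2α, assuming a 20 µL reaction, so could it suppress phosphorylation directly? Masking Ser51 is unlikely under your premise, because the same stretch occupies that binding site when the much larger TIPRL is stimulating phosphorylation. There is also no particular reason for it to inhibit GCN2, and general effects of concentrated peptide should appear in the 86–100 lanes. I would draw ordinary competition.

Sketch a faint phospho-eIF2α band for GCN2 and eIF2α alone, defined as 1, and a strong band, about 3, for TIPRL plus vehicle. Both control peptide lanes should stay near 3. With peptide 174–188, the band should fade toward baseline, perhaps to roughly 1.5–2 at 100 µM and 1–1.5 at 200 µM. Those values are illustrative, and tight binding could bring both doses to 1.

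The band should persist even with complete competition, since GCN2 retains its basal activity. Ponceau staining of eIF2α should be even across all lanes.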